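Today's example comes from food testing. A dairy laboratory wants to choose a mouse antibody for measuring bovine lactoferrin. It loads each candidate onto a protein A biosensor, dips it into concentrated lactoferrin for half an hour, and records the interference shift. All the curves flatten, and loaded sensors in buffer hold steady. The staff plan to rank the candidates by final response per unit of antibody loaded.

That ranking could mislead them. Certain antibodies are shed from protein A faster when antigen binds, so a low, flat curve may reflect gain canceled by loss. A steady buffer sensor cannot reveal this, because it carries no complexes. For each candidate, record up to two hours at the highest lactoferrin concentration, alongside buffer, unrelated-protein and unrelated-antibody controls. A raw trace falling faster than the reference, only for the matching pair, signals shedding. Nobody knows how common this is, so confirm the ranking with covalently coupled antibodies.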